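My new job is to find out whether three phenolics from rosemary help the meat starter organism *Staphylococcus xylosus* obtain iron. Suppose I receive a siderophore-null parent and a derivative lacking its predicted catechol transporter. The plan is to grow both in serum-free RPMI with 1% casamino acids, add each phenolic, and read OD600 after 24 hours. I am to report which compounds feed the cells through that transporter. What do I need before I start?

I need a parent that cannot grow until I give it a ligand, and this medium may not provide that. In it, siderophore-null *S. lugdunensis* and *S. aureus* get iron through their Sst catechol transporter with nothing added, probably thanks to an impurity in the casamino acids. The parents grow while their transporter mutants often fail. If *S. xylosus* does likewise, I could miss a useful phenolic or credit one with a gap that was already there. It isn't established for this species, so I will check.

I will wash both strains and grow replicates without phenolics, with and without casamino acids, each with and without 20 µM FeCl₃. The results will tell me what comes next.

- If both strains grow only with added iron, I keep the medium.
- If both grow well without added iron, I restrict iron further.
- If the parent beats the mutant even with iron, I look for another defect in the mutant.
- If the parent wins without iron and FeCl₃ closes the gap, I confirm by restoring the transporter genes and try restricting iron with serum. Should the gap depend on casamino acids, I can also try leaving them out and rechecking.

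For restriction, I will titrate heat-inactivated horse serum, covering the 0.05% used for *S. lugdunensis* and the 0.2% used for siderophore-null *S. aureus*. I want a level at which neither strain grows without ligand, both grow with excess iron, and a known catechol such as norepinephrine rescues only the parent. Those three conditions will go on every plate, and I will reserve one lot of casamino acids for the whole project.

Finally, I will calculate each strain's OD with the phenolic minus its own OD without it. I will report as transporter-dependent the compounds that give the parent a gain and the mutant none.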